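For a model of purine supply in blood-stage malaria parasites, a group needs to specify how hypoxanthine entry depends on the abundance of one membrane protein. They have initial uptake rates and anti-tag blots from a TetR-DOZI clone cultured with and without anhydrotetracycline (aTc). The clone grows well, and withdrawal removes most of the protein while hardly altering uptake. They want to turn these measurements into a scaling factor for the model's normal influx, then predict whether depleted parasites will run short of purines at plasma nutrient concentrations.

Start with the unmodified parent's uptake rate, N. Building the clone multiplies this by a factor B, which can fall below one through tagging, drug selection or incomplete restoration of translation by aTc. Withdrawal multiplies it by a further factor, W. If aTc does not affect the parent, the measured rates are:

P(clone, +aTc) = N × B

P(clone, −aTc) = N × B × W

Dividing the second by the first leaves only W, whereas the model needs B × W. If B were one half and W were one, the model would assume twice the true influx. Growth cannot supply B, because rich medium can sustain parasites with poor transport. It must be measured against the parent.

1. Culture parent and clone with and without aTc, and match their stages. If blasticidin S was used, allow about four weeks without it, since it can suppress permeability.

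2. Measure initial uptake per infected cell in all four cultures, and check that the two parental rates agree.

3. Calculate B = P(clone, +aTc)/P(parent, +aTc), then W = P(clone, −aTc)/P(clone, +aTc). Report B, W and their product with confidence intervals.

4. Measure abundance relative to the parent with an antibody against the native protein. Anti-tag blots cannot provide that scale.

5. If B is near one, use W as planned. If B is low, scale influx by B × W for the depleted clone, and do not model uptake as independent of abundance. Both existing points describe impaired cells.

6. Before attributing a low B to abundance, test independent clones, a tag-only control and an aTc titration. Toxicity can limit titration, so failed rescue settles nothing. How often baselines are impaired across genes is unknown.

7. Resolve the flat response with a knockout, inducible if necessary, and check whether a paralogue has been upregulated.

Finally, carry the uncertainty in B × W into the prediction, and test it by comparing growth with the parent's at about 3 μM hypoxanthine.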